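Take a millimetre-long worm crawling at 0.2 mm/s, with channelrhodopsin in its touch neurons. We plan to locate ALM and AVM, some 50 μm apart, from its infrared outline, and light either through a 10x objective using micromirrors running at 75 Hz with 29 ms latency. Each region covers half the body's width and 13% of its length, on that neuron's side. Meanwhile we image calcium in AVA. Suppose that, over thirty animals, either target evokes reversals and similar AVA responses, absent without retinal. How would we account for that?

Similar responses could arise because two inputs converge or because both light patterns excite the same cells, so the geometry comes first. Each region is about 130 µm long and, centred on one soma, extends beyond the other's position 50 µm away. Separation therefore depends on the half-width restriction. A crawling worm lies on its side, with the ALM cells and their processes dorsal to the midline in the image, and AVM and its process ventral. Opposite halves can thus separate AVM from the ALM pair, though not left ALM from right.

Movement could erode that separation. A 29 ms latency plus up to one 13 ms frame gives roughly 6–8 µm of travel. This is trivial along the region's length, and the sideways error should usually be smaller than the roughly 15–25 µm between the relevant structures across the body. Scatter and outline errors may produce occasional spillover, especially onto ALM, but are unlikely to make the two patterns equivalent across thirty animals. Shifting each region towards its outer body edge would test this.

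Blue light used to image AVA could also excite touch processes reaching the head. Provided it is steady and confined there, it may reduce sensitivity, but it cannot explain responses timed to the targeted pulses. Their absence without retinal also argues against heating or innate light avoidance.

The likeliest account is convergence. ALM and AVM both signal anterior touch and feed the same backward command circuit, notably through AVD to AVA. Once either input triggers a reversal, AVA's calcium response largely reflects that shared motor state, so similar traces are expected. The touch cells are also electrically coupled, so targeting one may recruit the other. The result supports either target being sufficient to engage the reversal circuit, without showing that the neurons act independently or have equal input strength.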